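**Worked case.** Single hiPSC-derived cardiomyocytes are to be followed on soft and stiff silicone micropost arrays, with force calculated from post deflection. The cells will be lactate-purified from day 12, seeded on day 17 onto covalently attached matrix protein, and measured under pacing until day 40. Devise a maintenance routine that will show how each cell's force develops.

**Solution.** Loss of coating from silicone is the familiar worry, but this protein is covalently anchored. Less obvious is that one routine must serve for weeks, whereas routines are usually picked after a quick trial. Early and late performance can rank the options in opposite orders.

On polyacrylamide, cardiomyocytes given glucose again after purification can lead in size and force at day 20, then weaken and die before those kept in lactate, especially on stiff substrates. If posts behave similarly, a quick trial would favour glucose, and the later decline would be blamed on post rigidity. This is only a suspicion, since even the gel findings differ between labs.

Provisionally, skip glucose recovery and continue the purification medium, which can support cells on gels through day 40. Feed glucose-free RPMI with glutamine, insulin-containing B27 and 4 mM sodium DL-lactate every two days. Pilot it against glucose on both post types, recording retention and each cell's force relative to day 20, and keep lactate if it holds up at day 40.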